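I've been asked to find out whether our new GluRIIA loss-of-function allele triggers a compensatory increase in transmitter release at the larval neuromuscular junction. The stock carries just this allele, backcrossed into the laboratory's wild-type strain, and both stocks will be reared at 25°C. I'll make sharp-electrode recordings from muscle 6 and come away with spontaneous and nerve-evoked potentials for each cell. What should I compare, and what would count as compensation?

First I need to settle the baseline. Wild type would mislead me if these animals carried a muscle Gal4 driver. Larvae with MHC-Gal4 alone have minis about a quarter smaller and quantal content about a third higher at 25°C, and the excess in quantal content reaches about half after rearing at 30°C. In that kind of experiment I'd measure my effect from the driver control, and I wouldn't insist that quantal content differ from both controls.

But this stock has no Gal4, and it shares its background with our wild type. There is no driver offset to account for, so the ordinary comparison is the right one.

Temperature needs no extra work either. Compensation for a Gal4-driven dominant-negative receptor weakens at 29°C and is lost at 30°C, which is why warm-reared failures deserve a retest at 25°C. My larvae will be growing at 25°C already.

So these are my steps.

1. I'll rear mutant and wild type side by side, and record both in the same saline.
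2. For each cell, I'll find the mean miniature amplitude and the mean evoked amplitude.
3. I'll divide mean evoked by mean miniature amplitude to get that cell's quantal content.
4. I'll check that the mutant's minis are smaller than wild type's, since otherwise there is no drop in quantal size to compensate for.
5. I'll compare evoked amplitude and quantal content with wild type, and read all three measures together.

Smaller minis with an unchanged evoked response will mean full compensation. If quantal content rises but the evoked response still falls short, compensation is partial. If the evoked response shrinks in proportion to the minis, leaving quantal content unchanged, the junction hasn't compensated.

I'll set up the two stocks and test the mutant directly against its wild-type background.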